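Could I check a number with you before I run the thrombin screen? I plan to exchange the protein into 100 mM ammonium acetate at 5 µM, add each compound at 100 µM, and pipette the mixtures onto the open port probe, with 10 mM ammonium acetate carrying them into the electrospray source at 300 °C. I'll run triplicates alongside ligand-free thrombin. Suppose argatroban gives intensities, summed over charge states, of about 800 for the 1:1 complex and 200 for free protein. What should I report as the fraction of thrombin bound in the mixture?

What stands out is that there is any free thrombin at all. Your ratio is 800/1,000, or 80%, but argatroban binds with a dissociation constant of roughly tens of nanomolar. With about 95 µM free ligand, active thrombin should be over 99.9% occupied in the tube.

Could the 300 °C source account for the gap? Evaporation keeps droplets much cooler than that, but the desolvated ions can still be heated enough to shed a ligand, and losing one in five would do it. The probe also dilutes your sample into ligand-free carrier, so some complex could dissociate on the way. Alternatively, some of the thrombin may be degraded and unable to bind. The ligand-free control won't separate these explanations.

So I'd report 80% as the apparent bound fraction in the spectrum, and treat it as a probable underestimate for the mixture. Before screening, lower the source temperature and declustering voltage, then shorten the transit time. If the bound fraction climbs, the measurement is losing complex, and weaker hits could fare considerably worse.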